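Large clumps of the protein RPA can lie in the DNA-poor gaps of a spread yeast nucleus. RPA staining is used to measure the trimming of broken DNA ends, but these clumps, whose nature is unknown, occur even without trimming. Summing all the fluorescence should therefore give too high an estimate.

Binding assays on gels have a comparable weakness. If all DNA that fails to run freely is scored as bound, nonspecific precipitate is counted with the true complexes, and preventing precipitation looks like weakening affinity. Both measurements sweep a second material into the quantity of interest. The following case comes from sequencing.

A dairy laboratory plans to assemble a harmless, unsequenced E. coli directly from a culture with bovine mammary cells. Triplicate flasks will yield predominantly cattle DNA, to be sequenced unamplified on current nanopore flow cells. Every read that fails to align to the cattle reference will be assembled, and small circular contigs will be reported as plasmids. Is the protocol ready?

The protocol gives a specific name to an unspecific fraction, which will be enlarged by anything else that lands there. Unaligned cattle repeats are the counterpart of the clumps and precipitate. With human hosts and older pores, such repeats inflate bacterial depth and can cause tangles and false plasmids. Here that is a suspicion, since newer chemistry and a different reference may lessen the trouble.

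One step should be added, because host removal alone does not establish bacterial origin. Dam methylation distinguishes E. coli from mammalian DNA and can be called without a bacterial reference. Basecall for 6-methyladenine, retain the MM and ML tags, and provisionally select non-host reads with three or more confidently called Dam sites, at least half methylated. Assemble the selected reads, all non-host reads, and a random subset matched in size to the selection. If the suspicion is right, selection should give the simplest genome graph and remove circles that match cattle repeats.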